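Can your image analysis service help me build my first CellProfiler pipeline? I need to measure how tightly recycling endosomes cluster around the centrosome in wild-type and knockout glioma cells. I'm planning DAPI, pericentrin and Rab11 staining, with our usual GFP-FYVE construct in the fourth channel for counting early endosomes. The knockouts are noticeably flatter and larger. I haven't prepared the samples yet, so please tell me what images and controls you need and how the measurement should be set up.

Yes, here is a pipeline you can build. Before preparing samples, replace GFP-FYVE with EEA1 antibody. The probe sequesters PI3P and can disperse the very Rab11 cluster you're measuring, even in dim cells, which could hide or mimic a knockout effect. Glioma cells may differ in sensitivity, so if you must keep it, first compare clustering with untransfected cells and a non-binding mutant in both genotypes. Normal transferrin release won't rule out dispersal.

Collect unsaturated confocal stacks through the whole cell at 60x, about 0.3 µm apart, with identical settings. Aim for 30 to 50 cells per genotype in each of three experiments. Include single-stain and secondary-only controls, nocodazole (10 µM, one to two hours) as a dispersal control, and ideally a rescue line.

1. Load background-subtracted sum projections and find nuclei with IdentifyPrimaryObjects.
2. Outline cells with IdentifySecondaryObjects, using diffuse staining or, better, a whole-cell stain if you can spare a channel. Exclude mitotic and edge cells.
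3. Identify pericentrin spots, assign them with RelateObjects, and merge pairs to give one centre per cell.
4. Run MeasureObjectIntensityDistribution on Rab11, centred on the centrosome, with five scaled bins. Use the inner bins' intensity fraction as your readout. Don't mask out the nucleus, since the cluster can lie beneath it.
5. Count EEA1 spots, measure cell area and export.

Scaled bins matter because larger knockouts could look dispersed through size alone. Also compare cells of similar area, and run statistics on experiment means. Pilot about five fields per genotype and check the outlines before collecting everything.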